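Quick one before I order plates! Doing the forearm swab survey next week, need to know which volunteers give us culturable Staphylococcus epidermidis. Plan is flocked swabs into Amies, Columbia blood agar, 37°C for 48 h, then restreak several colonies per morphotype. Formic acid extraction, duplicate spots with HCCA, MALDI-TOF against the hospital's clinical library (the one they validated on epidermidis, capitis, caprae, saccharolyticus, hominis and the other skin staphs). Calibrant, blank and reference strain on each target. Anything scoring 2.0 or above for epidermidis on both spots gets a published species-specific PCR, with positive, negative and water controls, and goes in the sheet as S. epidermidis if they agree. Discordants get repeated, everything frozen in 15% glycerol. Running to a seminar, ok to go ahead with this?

The main way this survey could mislead you is by putting a close relative in the sheet as S. epidermidis. Forearms carry several similar staphylococci, and a MALDI library can give a convincing score to the nearest available match when the true species is missing, though findings on this vary from lab to lab. Your library was validated on the relevant neighbours, including capitis, caprae and hominis, so that concern has little force. The PCR then tests a different property of each isolate, making a shared misidentification unlikely.

I also considered whether isolates from healthy skin would compare fairly with clinical reference spectra. The populations can differ in resistance and biofilm genes, but identification relies largely on abundant, conserved proteins, especially ribosomal ones. Blood agar and formic acid extraction are ordinary conditions for these libraries. Restreaking limits mixed spectra, while the calibrant, blank and reference strain cover mass drift, carryover and preparation failure.

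On recovery, flocked swabs in Amies followed by 48 hours on Columbia blood agar at 37°C suit this organism well. Aerobic plates will tend to miss S. saccharolyticus, but that is not your target. Different staphylococci can look alike, so choosing just one white colony would be risky, but you are already taking several per morphotype. A very sparse population could still escape sampling, which means a negative describes what that swab yielded. That fits your question, since you are asking who gives you culturable S. epidermidis. Requiring two good spots could occasionally lose a true isolate through poor spotting, but repeating discordants and testing several colonies make it unlikely that this would change a volunteer's result. The glycerol stocks also let you revisit any doubtful call.

I see no remaining risk large enough to justify changing the method, and I am quite confident that isolates passing both tests will be correctly named. The chance of missing a scarce population is an ordinary limit of swab culture and does not undermine your aim. Order the plates and go ahead as planned.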